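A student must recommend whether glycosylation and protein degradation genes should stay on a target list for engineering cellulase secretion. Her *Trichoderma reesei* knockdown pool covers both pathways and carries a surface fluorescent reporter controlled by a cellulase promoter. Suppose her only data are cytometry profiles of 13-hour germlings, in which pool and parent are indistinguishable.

**Can she strike these pathways off?**

No. Such a pool can look parental at that age despite harboring hypersecretors.

**What should she measure next?**

She should examine protoplasts after 72 hours on cellulose, alongside a marker-matched parent. Fluorescence can survive wall digestion and reveal brighter cells. Sorting these can recover improved clones, though superiority to random picking is unproven.

**What would justify pursuing a gene?**

Brightness is insufficient, since some bright cells give ordinary producers. She should keep both pathways listed and pursue targets from regenerated clones that beat the matched parent in flasks.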